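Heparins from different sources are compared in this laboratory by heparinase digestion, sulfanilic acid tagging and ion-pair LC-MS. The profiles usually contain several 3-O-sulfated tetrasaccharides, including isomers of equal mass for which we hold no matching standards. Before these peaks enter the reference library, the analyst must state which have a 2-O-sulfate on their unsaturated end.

1. Choose Δ4,5 2-O-sulfatase as the deciding enzyme. Δ4,5-glycuronidase is informative only when it cleaves, since it may miss more than half of these tetrasaccharides with a free 2-OH. That estimate rests on limited evidence, so verify important structures by NMR.

2. Save some digest before tagging, because the tag absorbs ultraviolet light.

3. Dilute 100 µL of tagged digest three- to fivefold with 5 mM sodium phosphate, pH 7.0. Give it 20 milliunits of sulfatase alone for 24 hours at room temperature. An untreated aliquot provides the baseline.

4. Score a peak positive if it declines while a species 79.96 Da lighter rises. Require different retention to rule out in-source sulfate loss, and inspect existing peaks, because the product is often already present.

5. Measure the untagged compound's maximum near 232 nm for independent evidence. Terminal 2-O-sulfation puts it about 2 nm lower, so you need both kinds of reference under identical conditions.

6. Flag the library entry as tentative unless the enzyme and spectrum agree, since later assignments will depend on it.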